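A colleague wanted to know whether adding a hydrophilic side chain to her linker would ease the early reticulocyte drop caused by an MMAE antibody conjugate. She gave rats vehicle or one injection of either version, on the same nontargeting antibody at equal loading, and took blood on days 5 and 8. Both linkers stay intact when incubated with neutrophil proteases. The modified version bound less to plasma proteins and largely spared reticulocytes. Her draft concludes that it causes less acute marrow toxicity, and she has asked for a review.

The design suits the question, and the conclusion can stand.

A one-injection screen can mislead when it is used to compare linkers of similar hydrophobicity that differ in how readily neutrophil proteases cut them. That kind of damage seems to build over repeated doses, so it calls for four weekly injections and a readout on days 22 to 29. Here, neither linker is cut by those enzymes. There is no difference in such cleavage for a longer experiment to uncover.

What she changed was hydrophobicity, which appears to drive early marrow injury through nonspecific uptake. Her samples fall within the window for that effect, and the lower plasma binding fits her reading.

She should finish the analysis in the ordinary way. She can compare absolute reticulocyte and neutrophil counts between conjugates and against vehicle on each day, show individual animals, and give confidence intervals. The claim should keep the word "acute", since that is what she measured. The modified linker can then move to the next stage as planned.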